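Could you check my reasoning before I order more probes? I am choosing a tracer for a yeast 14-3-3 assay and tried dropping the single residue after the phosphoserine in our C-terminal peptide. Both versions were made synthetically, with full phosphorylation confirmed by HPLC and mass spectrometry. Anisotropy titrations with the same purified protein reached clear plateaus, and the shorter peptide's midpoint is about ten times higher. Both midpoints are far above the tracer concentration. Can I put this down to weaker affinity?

Fit each curve to signal = baseline + amplitude × P/(Kd + P), where P is the protein concentration, and report the Kd ratio as the affinity loss. Such deletions can mislead when the readout comes from cells or lysates, because poorer phosphorylation can add to weaker binding and exaggerate the defect. Your peptides are both fully phosphorylated and your protein is purified, so that cannot explain your shift. Your reading is right, and you need no kinase experiment. Add points around each Kd, and keep the longer peptide if you want the tighter tracer.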